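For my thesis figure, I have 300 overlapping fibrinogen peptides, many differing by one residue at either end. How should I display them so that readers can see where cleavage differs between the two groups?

I'd use a peptide map above a plot of cleavage differences, both on the same residue axis, with a separate panel for each fibrinogen chain.

- For the map, draw each peptide as a thin bar from start to end, packed into rows. Colour by log2 fold change on a blue to red scale centred on zero, and outline peptides found in only one group.
- For the cleavage plot, sum the normalised intensities of all peptides starting or ending at each bond, within each sample. Plot the log2 group difference as lollipops with confidence intervals, so that 300 peptides reduce to a readable set of sites.
- Add a thin track marking domains, fibrinopeptides and known thrombin and plasmin sites, and enlarge one or two interesting regions with residue letters.

Keep N-terminal and C-terminal ends in separate tracks. One-residue ladders often reflect exopeptidase trimming after a single cut, so adjacent ends needn't be independent cleavages. If total fibrinogen signal differs between groups, express each site as a share of its chain's signal, or everything will shift together.

In ggplot2, geom_segment draws both plots and patchwork aligns them. If the map is too crowded, show mirrored coverage profiles for the two groups and move it to an appendix. State whether your numbering includes the signal peptide, since published positions vary.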